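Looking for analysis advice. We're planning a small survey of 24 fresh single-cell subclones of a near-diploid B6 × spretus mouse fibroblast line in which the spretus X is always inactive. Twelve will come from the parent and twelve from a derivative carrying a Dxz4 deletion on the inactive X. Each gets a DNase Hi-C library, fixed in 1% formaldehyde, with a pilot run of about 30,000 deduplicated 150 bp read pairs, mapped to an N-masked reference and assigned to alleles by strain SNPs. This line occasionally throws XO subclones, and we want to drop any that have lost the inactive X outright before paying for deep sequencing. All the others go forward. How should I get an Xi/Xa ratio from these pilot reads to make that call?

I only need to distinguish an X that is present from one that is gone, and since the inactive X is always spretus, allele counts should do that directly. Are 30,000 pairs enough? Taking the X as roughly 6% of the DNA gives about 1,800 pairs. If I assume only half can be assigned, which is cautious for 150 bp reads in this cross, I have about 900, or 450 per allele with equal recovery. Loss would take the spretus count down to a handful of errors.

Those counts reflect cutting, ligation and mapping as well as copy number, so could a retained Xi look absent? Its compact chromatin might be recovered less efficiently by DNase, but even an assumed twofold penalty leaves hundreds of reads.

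The Dxz4 deletion reorganizes contacts, and since contacts are what I am counting, the two sets of clones could have different baselines despite equal copy number. I cannot predict that shift from the sequence removed. But to push a retained Xi down to a ratio of 0.05, it would have to eliminate about 95% of the reads from an entire chromosome, far beyond any plausible effect of refolding or of the mapping bias left after N-masking.

Could a lost Xi look present? Folding cannot supply reads from a chromosome that is gone, and duplication of the B6 X supplies no spretus alleles. Only sequencing errors and incorrect SNPs remain, and those should give a low floor. Mixed subclones might be intermediate, but they go forward regardless. Restricting myself to contacts between chromosomes would throw away much of a small dataset to gain accuracy that this decision does not need.

I would count every confidently mapped, deduplicated X read end with an informative SNP, wherever its mate lies, and divide the spretus count by the B6 count. I would drop subclones below about 0.05 and sequence all the others. I am highly confident in that call, although I would not interpret modest departures from one as copy number changes.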